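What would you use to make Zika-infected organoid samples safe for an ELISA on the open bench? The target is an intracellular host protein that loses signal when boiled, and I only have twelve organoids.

I'd use detergent lysis without heat, piloting 1% Triton X-100 and 0.5% NP-40 substitute side by side. Zika is enveloped and sensitive to detergent, and most sandwich ELISAs tolerate either after dilution. A detergent that inactivates free virus can still leave infected cells infectious, though, and tissue can shield virus, so you need validation in your material and biosafety approval before working on the open bench. Neither detergent is certain to work on Zika organoids, and a pass with one doesn't cover the other.

1. Ask whether your facility already has a detergent method validated on infected cells or tissue, which could save both time and organoids.
2. Test ELISA compatibility on uninfected cells expressing your target. Check spike recovery and dilution linearity, and prepare standards in matching buffer. A five- to tenfold dilution often removes interference.
3. In the cabinet, wash each organoid in cold PBS and remove any Matrigel. Add 150 to 200 µL of 50 mM Tris pH 7.4, 150 mM NaCl, your chosen detergent and protease inhibitors, keeping at least ten volumes of buffer per volume of tissue.
4. Homogenise completely with a disposable pestle and hold for 60 minutes at room temperature as your starting condition. Inactivation can be slower on ice, so check in the pilot that your target survives this hold.
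5. Clarify in a sealed rotor, transfer to clean tubes and freeze in single-use aliquots within containment.
6. Validate on your most heavily infected material. Remove the detergent with resin, then inoculate Vero cells for two or three passages, reading out by immunostaining or rising viral RNA. Include untreated virus taken through the resin, mock lysate for toxicity, and processed mock lysate spiked with a little virus.

To conserve your twelve, compare the detergents and develop the method on infected cell pellets with at least as much protein and virus, then confirm on a pooled fraction of the real lysates if biosafety agrees. Normalise ELISA results to total protein by BCA.

If infectivity remains, add 0.3% tri-n-butyl phosphate and revalidate. RIPA is better for nuclear or poorly extracted targets, provided the antibodies tolerate it. It needs its own validation, because a harsher buffer, even one containing SDS, doesn't necessarily inactivate unheated cells better. For a one-off experiment, running the ELISA within containment may be quickest, since it avoids release validation altogether.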